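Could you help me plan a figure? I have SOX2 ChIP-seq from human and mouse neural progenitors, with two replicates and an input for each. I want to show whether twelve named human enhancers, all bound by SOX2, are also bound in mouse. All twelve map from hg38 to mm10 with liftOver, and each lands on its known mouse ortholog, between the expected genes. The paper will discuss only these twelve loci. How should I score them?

Use the liftOver coordinates you have and score the enhancers by overlap. Cross-species mapping needs more care when peaks that fail to map are counted or described as lacking a counterpart. A multispecies alignment can place some of the peaks that liftOver misses, so such claims call for both sources. All twelve of your enhancers map to known orthologs, and nothing in your paper rests on an unmapped region.

Call peaks against the matching input in each species, using the same settings, and retain those supported by both replicates. Intersect the twelve mouse intervals with the mouse SOX2 peaks. Score binding as conserved where an interval overlaps a peak by at least one base. Score the others as having orthologous sequence but no detected binding in mouse progenitors.

For the figure, give each enhancer a row, with the human signal on the left and the mouse signal on the right. Label the neighboring genes and mark the called peaks. State the assemblies and liftOver settings in the legend, and report how many of the twelve are bound in both species.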